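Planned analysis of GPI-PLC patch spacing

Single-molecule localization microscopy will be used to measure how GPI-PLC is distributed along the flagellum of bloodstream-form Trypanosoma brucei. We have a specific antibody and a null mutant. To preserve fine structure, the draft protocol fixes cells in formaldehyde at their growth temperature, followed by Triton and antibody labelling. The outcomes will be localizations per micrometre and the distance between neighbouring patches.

Fixation must change before acquisition begins. At 37°C, formaldehyde can eliminate GPI-PLC labelling, apparently by cross-linking the VSG coat into a barrier that survives Triton. Better resolution cannot recover an antibody that never bound.

We will dilute cells into five volumes of ice-cold, glucose-containing buffer, pellet and wash at 4°C, and only then fix in 3% paraformaldehyde at 0°C for 10 minutes. The null mutant will define background. Because support for this preparation is qualitative, we will check the pattern against a fluorescent fusion before interpreting gaps between patches.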